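This method is for finding which components of an odour blend honeybees learnt best, using yes/no proboscis extension. Tests at the training dilutions, given later in a series, can make components look equally learnt even when training initially favoured one. Take limonene, myrcene and β-pinene in hexane, one at 1:10 and two at 1:100, mixed in equal parts. When trained bees are tested from weakest to strongest, only the dominant component draws about as many responses as the blend at 1:1000. At 1:100 and 1:10, all three do.

The dominant component's advantage comes from its higher relative concentration during training, whichever of the three it is. Why the advantage vanishes in the stronger tests is unsettled. A strong stimulus may trigger extension even when weakly learnt. Alternatively, bees may learn the minor components during the rewarded blend trials given between tests.

For such blends, test every component at 1:1000 first, which suits either explanation. Confirm in separate bees that each odorant can be learnt and discriminated at that dilution, so that poor detection is not mistaken for poor learning. To separate concentration from odorant identity, train other groups with each component dominant in turn and with equal ratios. After equal-ratio training, all three fall similarly below the blend at 1:1000, so infer unequal learning only when components differ from one another.

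One way to run the work is to use 30 bees per blend, delivering odour from 5 µl of solution on filter paper. Give three training trials ten minutes apart and a fourth the next morning, each with 6 seconds of odour and 1 M sucrose during the last 3. Present unrewarded components at 1:1000, then 1:100, then 1:10, with a blend trial rewarded for 0.5–1 second between tests. In bees that always respond to the blend, compare each component with it using McNemar tests at 0.05/k for k comparisons.

The 1:1000 level holds for this trio in hexane, and the useful dilution may not scale with training concentration. With other odorants, ratios or solvents, include an initial dilute test as a cheap precaution. Before committing to a large study of those, train two groups of about 30 bees with equal rewards, then test one at training strength and the other at a weaker but detectable dilution, randomising odorant order. Keep the dilute test if it shows differences that training strength does not.

Training strength is enough when it already separates the components, as it does for equal-ratio blends of fourteen floral odorants at 1:10. Otherwise, start by testing every component at a common weak dilution, using 1:1000 for blends like this trio.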